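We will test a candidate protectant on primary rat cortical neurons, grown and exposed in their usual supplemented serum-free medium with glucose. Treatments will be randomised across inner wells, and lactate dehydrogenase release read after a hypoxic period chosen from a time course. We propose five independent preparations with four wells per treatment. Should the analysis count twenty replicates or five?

Edge evaporation needn't concern us, since only randomised inner wells are used.

Replication is worthless without injury, though, and a medium that quiets cells can let them live within a reduced energy supply. That requires taking away a stimulus they normally run on. In dividing neuroblastoma cells, removing serum can erase most hypoxic damage, probably by cutting the ATP spent on protein synthesis. Results differ among labs, so anyone using such a line should keep 10% serum and check it against none.

These, however, are primary neurons remaining in their normal medium. Nothing is being withdrawn, and they can be injured under just these conditions.

Keep the medium as proposed, and count five replicates, because wells from one preparation are not independent. Convert readings to percent release, average each set of four wells, and compare compound with vehicle as pairs within preparations. Report the mean difference and its confidence interval.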